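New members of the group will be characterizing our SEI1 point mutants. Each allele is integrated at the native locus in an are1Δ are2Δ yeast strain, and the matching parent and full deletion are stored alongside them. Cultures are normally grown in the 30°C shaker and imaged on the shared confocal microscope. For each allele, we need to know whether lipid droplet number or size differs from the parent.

Use the normal 30°C shaker. That temperature causes trouble in strains making only steryl esters, such as dga1Δ lro1Δ, where scant, small droplets mask even seipin loss and 24 hours at 37°C brings the defect out. Our are1Δ are2Δ strains store triacylglycerol instead. Their seipin defects are strong at either temperature, and warming does not enlarge their droplets.

1. Pick at least three colonies each of the parent, the point mutants and sei1Δ, and grow them overnight. Separate colonies reveal biological variation, and the deletion shows what complete loss of function looks like.
2. Seed inositol-free synthetic medium containing 2% glucose at OD600 0.1, and incubate for 24 hours at 30°C and 200 rpm. Verify that all cultures are viable and stationary, because lipid storage depends on growth phase.
3. Label with BODIPY 493/503 at 1 µg/mL and image the full depth of the cells, since a single plane misses droplets. Super-resolution helps with the smallest ones.
4. Generate maximum projections, apply a threshold and run a watershed, so that neighbors are not scored as one large droplet.
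5. Accept objects with circularity between 0.8 and 1.0, and record the major axis of each fitted ellipse as its diameter. Review what was discarded, because clustering may be part of the phenotype.
6. Measure roughly 1,500 droplets per genotype to capture rare sizes. Tally droplets in 100 or more cells, keeping cells with none so that the count is unbiased.
7. Plot diameters in 0.05 µm bins and compare Gaussian and log-normal fits using Akaike's information criterion. Examine both tails, since extra small and large droplets can leave the mean unchanged.
8. Judge each allele against both controls. If the deletion is clearly abnormal and the allele consistently matches the parent, enter it as having no detectable defect in this background.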